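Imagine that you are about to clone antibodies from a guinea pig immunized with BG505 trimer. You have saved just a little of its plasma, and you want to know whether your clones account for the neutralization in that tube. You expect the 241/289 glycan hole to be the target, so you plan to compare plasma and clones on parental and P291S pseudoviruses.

Now, suppose both fail against P291S. Have you matched them? You haven't, because that mutation also knocks out some guinea pig antibodies to C3/V4, next door. Your clones and your plasma could recognize different sites.

So spend that plasma on six viruses: the parent, S241N, P291S, T465N, N339A and the 357–360 mutant. Run duplicates, include VRC01, and look for titers that fall by more than half. Give your plentiful clones the same six, plus mutants at 363, 392 and 396.

If S241N hurts while N339A and the 357–360 change don't, you have support for the hole. You then check the footprint by microscopy, since S241N also hurts some fusion-peptide antibodies. A clone that ignores S241N but needs glycans 339 and 392 looks like C3/V4. Don't lean on 357–360 or 396 alone, because C3/465 antibodies need those too, and don't name a site from T465N alone.

Compare the profiles across all six shared viruses. If the plasma shows a loss that none of your clones shows, go back and sort more cells.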